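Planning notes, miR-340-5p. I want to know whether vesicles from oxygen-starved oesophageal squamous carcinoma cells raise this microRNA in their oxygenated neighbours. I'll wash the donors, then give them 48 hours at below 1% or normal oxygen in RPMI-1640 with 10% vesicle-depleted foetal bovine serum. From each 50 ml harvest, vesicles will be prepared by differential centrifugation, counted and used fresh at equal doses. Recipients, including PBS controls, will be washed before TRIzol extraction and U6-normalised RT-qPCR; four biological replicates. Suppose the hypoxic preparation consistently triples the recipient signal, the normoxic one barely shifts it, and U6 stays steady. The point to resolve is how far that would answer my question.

Differential centrifugation was developed on fluids and media from largely intact cells. It relies on vesicles being the main relevant material that sediments, with little cell debris. Carcinoma cultures generally tolerate 48 hours of hypoxia in serum, and the early spins remove dead cells and large fragments. Debris would become a serious explanation only with substantial donor death, which a viability count at harvest would reveal.

Depleted serum still contains some bovine RNA and particles that can co-pellet. However, both preparations share that medium, and the normoxic one barely moves the signal. Serum carry-over would have to differ greatly between them to explain a tripling, which is unlikely.

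Some vesicles may also remain on the recipient surface. Washing reduces this, and ordinary uptake over hours makes a wholly external signal less likely, although whole-cell RNA cannot establish cytoplasmic delivery.

The result would therefore answer the question largely as posed: at equal particle doses, vesicle preparations from hypoxic donors raise recipient miR-340-5p about threefold, while normoxic preparations do little. Steady U6 supports a real increase. It would not distinguish transferred microRNA from induced expression, or establish target repression or an effect at tumour doses. Measuring vesicle miR-340-5p and recipient primary transcript would be the next step towards mechanism.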